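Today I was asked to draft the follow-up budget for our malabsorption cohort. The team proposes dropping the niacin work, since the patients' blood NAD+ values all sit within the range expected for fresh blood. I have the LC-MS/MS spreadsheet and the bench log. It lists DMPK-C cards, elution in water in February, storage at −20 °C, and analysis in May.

I cannot justify that cut from eluates that spent three months in water. Despite losses on the card, NAD+ can roughly double in such tubes while frozen, so these normal values could conceal deficiency. Nobody has established the size of that increase in deficient patients, and I cannot simply halve the numbers.

I will budget for repeat sampling on guanidinium-coated cards, with two volumes of acetonitrile added to eluates before freezing, and check some against blood extracted straight away. The niacin work stays until those results arrive.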